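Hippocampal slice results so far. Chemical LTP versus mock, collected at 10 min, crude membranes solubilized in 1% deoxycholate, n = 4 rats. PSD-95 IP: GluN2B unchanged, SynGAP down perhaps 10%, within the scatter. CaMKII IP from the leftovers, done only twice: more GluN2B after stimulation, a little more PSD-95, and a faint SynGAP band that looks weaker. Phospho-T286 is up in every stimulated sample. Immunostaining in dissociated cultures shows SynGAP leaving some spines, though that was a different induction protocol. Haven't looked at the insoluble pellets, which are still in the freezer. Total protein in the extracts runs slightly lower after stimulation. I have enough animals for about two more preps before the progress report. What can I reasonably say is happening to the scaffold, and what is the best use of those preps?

Your best working model is that CaMKII is activated and recruited to a largely intact GluN2B/PSD-95 scaffold. Only the activation is established, and SynGAP release remains a hypothesis. A 10% drop within the scatter, a faint band seen twice and staining under another protocol don't add up to a demonstration.

For the report, I'd write: "Chemical LTP increased CaMKII T286 phosphorylation without detectably changing GluN2B or SynGAP association with deoxycholate-soluble PSD-95 (n = 4). Preliminary experiments (n = 2) suggest increased association of CaMKII with GluN2B and PSD-95."

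Before using any animals, blot those pellets. Deoxycholate can leave much of the postsynaptic density behind, and stimulation may change what dissolves. The lower extract protein fits that, although uneven tissue recovery would too. Dissolve the pellets in 2% SDS sample buffer at 70°C for 10 minutes and run them beside matched extracts, loading by fraction of starting material. Probe for PSD-95, GluN2B, CaMKIIα and SynGAP. More CaMKII and less SynGAP per PSD-95 would support recruitment and release. If PSD-95 itself shifts into the pellet, your IPs have been comparing different pools.

I'd use both preps to bring the CaMKII IP to n = 4, since it is your clearest lead. The PSD-95 IP averages over all soluble scaffolds, so it could hide SynGAP loss confined to those bound by CaMKII. Keep the induction, time point and buffer unchanged, pair mock and stimulated slices within each rat, include an IgG control and normalize to recovered CaMKII. Give this IP most of the extract, and also quantify SynGAP per PSD-95 in the eluate. A falling ratio with PSD-95 per CaMKII steady or rising would fit local release, though CaMKII could also be binding scaffolds already low in SynGAP. Note in the report that the first two used leftovers.

From the same preps, save homogenate, cytosol and pellet, because released SynGAP may be in the supernatant you normally discard. If the frozen pellets show SynGAP loss, also extract some membranes with cold 0.5% Triton for 15 minutes and spin at 32,000 g for 20 minutes to get a conventional PSD fraction. If neither the pellets nor the CaMKII IPs show it, report SynGAP as unresolved and repeat the culture staining with a matched induction, which can reveal changes confined to a minority of spines.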